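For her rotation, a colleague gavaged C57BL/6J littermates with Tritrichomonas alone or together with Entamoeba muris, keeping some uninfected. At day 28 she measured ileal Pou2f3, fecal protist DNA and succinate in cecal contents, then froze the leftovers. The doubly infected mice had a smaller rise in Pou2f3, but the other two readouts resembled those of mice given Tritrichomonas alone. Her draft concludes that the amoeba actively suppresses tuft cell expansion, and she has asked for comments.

The conclusion requires equal Tritrichomonas burdens, which the draft has not shown. During co-infection the cecal population can contract with no visible change in feces, and tuft transcripts follow the cecum. Pellets are good for confirming colonization or spotting a collapse, but they can miss a moderate loss. The succinate result offers little reassurance, because concentrations may stay high even when the response is blunted.

She should return to the leftover cecal contents, extract about 150 mg per mouse, and quantify both protists by ribosomal DNA qPCR with amplicon standards. Ileal contents would be a poor choice, as they often fail to amplify. She should then plot Pou2f3 against cecal Tritrichomonas copies and fit burden, infection group and sex together.

If the groups share a line and co-infected mice occupy its lower end, she can say that the weaker response was associated with lower cecal burden. That remains a correlation and does not exclude suppression. A deficit at matched burdens would support an additional mechanism. For now, the draft should claim only lower expression despite similar shedding.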